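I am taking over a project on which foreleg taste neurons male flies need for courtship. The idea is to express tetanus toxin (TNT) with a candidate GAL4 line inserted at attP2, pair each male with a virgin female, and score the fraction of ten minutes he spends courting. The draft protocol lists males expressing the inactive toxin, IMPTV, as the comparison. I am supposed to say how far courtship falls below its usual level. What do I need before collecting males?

"Its usual level" needs a measurement of its own. In larvae tested on dilute synthetic pheromone, IMPTV under R58F10-GAL4 gives weaker attraction than non-expressing controls show, though stronger than TNT gives. My IMPTV males might likewise court below normal, which would shrink the deficit I report.

I'll make males carrying UAS-TNT and empty attP2, so that they express neither toxin. They will share a background, age and housing with the IMPTV and TNT males, and I'll film all three groups in the same sessions.

With mean courtship indices B for the non-expressing males, I for IMPTV and T for TNT, the total fall is B − T. The portion occurring without cleavage is B − I. Given comparable backgrounds and expression, I − T estimates the portion due to blocked transmission, which is why the IMPTV males stay in. Each difference gets a confidence interval.

I'm ordering the empty attP2 stock today, and I'll define usual courtship by B.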